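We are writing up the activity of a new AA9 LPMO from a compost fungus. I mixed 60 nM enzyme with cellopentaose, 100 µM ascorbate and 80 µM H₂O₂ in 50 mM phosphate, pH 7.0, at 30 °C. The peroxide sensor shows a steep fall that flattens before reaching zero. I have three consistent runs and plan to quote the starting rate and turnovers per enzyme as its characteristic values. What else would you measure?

First find out whether that plateau depends on your buffer. In susceptible LPMOs, phosphate brings on early inactivation and slows copper reduction roughly tenfold, even when the starting rate looks normal. Evidence is limited to a couple of enzymes at pH 7, so yours needs its own test.

Collect full curves in MOPS, Bis-Tris and phosphate, all at pH 7.0 and 30 °C, and answer three questions.

1. Does speed change? Divide each initial slope by enzyme concentration.
2. Does lifetime change? Compare total turnovers, and add fresh enzyme once a trace stalls with peroxide left. If consumption resumes, the original enzyme was inactivated.
3. Does reduction change? Lower ascorbate towards 25 µM and, separately, lower cellopentaose. A growing difference between buffers points to limiting reduction. Anaerobic stopped-flow fluorescence can measure that step directly.

One reduction typically pays for about twenty cleavages, so plentiful soluble substrate can hide substantial inhibition. Matching slopes therefore would not clear phosphate. Publish each quantity with its buffer, and do not rescale your existing values.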